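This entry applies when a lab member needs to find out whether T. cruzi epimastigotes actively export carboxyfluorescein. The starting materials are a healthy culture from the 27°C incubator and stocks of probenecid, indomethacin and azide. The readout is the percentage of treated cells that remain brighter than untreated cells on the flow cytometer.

The 27°C setting was chosen for growth, and it can conceal inhibition.

1. Prepare matched 37°C and 27°C sets. Warmth can enlarge shifts severalfold, while 27°C represents the insect.
2. Use about 7.5 mM probenecid or 600 µM indomethacin throughout, or pretreat for an hour with 40 mM azide in glucose-free PBS, because underdosing also conceals inhibition.
3. Load and chase for 30 minutes each, sampling between them to catch loading differences.
4. Gate against same-temperature controls, because baselines move.
5. Check viability at 37°C and compare the sets, because evidence across strains is thin.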